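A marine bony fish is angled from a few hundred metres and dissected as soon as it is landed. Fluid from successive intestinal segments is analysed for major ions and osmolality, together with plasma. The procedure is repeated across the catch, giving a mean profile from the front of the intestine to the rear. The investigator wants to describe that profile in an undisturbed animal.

Let most fish recover in aerated seawater at bottom temperature, and take resting values from them. The reason follows from what a deck sample contains.

Let R be an ion's resting concentration and S its seawater concentration. Ascent apparently forces seawater into the gut within minutes, even without a swim bladder. If seawater makes up a fraction f of the sample, the deck concentration is

D = (1 − f)R + fS.

The error is therefore f(S − R), which is positive for Na⁺ and Cl⁻ and negative for Mg²⁺. Osmolality rises too. Because f is greatest anteriorly, even a flat resting profile comes to resemble progressive absorption.

Measuring D and S leaves both R and f unknown. Recovery supplies an estimate of R. Sample from about nine days onward until values plateau, since the minimum is unknown, allowing four unfed, unhandled days beforehand. Sodium in an identically processed deck group then gives, roughly,

f = (D − R)/(S − R).

This requires fish that survive ascent, and it cannot exclude a true pressure effect.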